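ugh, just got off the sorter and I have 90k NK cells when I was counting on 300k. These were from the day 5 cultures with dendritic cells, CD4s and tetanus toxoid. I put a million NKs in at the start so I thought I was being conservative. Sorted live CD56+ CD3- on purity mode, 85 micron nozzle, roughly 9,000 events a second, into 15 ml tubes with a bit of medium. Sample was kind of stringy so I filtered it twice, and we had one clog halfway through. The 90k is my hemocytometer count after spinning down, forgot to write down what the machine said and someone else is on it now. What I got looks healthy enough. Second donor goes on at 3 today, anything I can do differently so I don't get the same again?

For 3 o'clock, add DNase and change how you collect. Stringiness means DNA from dead cells, and the clumps you filtered out probably took NK cells with them. Treat with DNase I at 100 µg/ml for 15 minutes at room temperature in medium with magnesium and no EDTA. Keep some DNase in the sort buffer and filter once, just before loading. Rinse the culture wells well, since activated NK cells cling to DC clusters.

Coat the collection tubes with serum, use polypropylene with 2 to 3 ml of medium, and have the stream aim checked. Spin at 400 g for ten minutes and leave a little liquid above the pellet. I'd run nearer 5,000 events a second, on the 100 micron nozzle if there's time to switch. Recheck the drop delay after any clog.

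Ask the operator for your saved sort count. Near 300k means you lost them in collection or spinning, whereas near 100k means they were lost earlier or aborted, which the efficiency figure will show. They may also never have been there, as substantial NK loss over five days is common.

NK cells can also pick up CD3 from activated CD4s. That's less certain with tetanus toxoid, so check this morning's plots for CD56+ CD3 dim cells. If they're there, add NKp46 and CD16 and keep dim singlets positive for either, excluding anything as CD3 bright as the T cells.

Count donor two before sorting and multiply by the live NK percentage, expecting to recover perhaps half. If that falls short, pool spare wells, or use yield mode if you can tolerate lower purity.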